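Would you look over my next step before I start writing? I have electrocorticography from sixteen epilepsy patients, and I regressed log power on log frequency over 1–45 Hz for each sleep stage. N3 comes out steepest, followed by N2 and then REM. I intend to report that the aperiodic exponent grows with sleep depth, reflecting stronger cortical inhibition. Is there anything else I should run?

You could end up attributing to inhibition what is really a moving bend in the spectrum. Intracranial power tends to be fairly flat up to a knee and to fall beyond it. When the knee slides lower, more of your band is falling, and the regression steepens.

Refit every spectrum with log10 P(f) = b − log10(k + f^χ), modeling peaks too, and make k^(1/χ), the knee frequency, your main comparison. Expect it to be clearly lowest in N3. Expect χ to be about level across your stages, losing your current ranking without acquiring the REM-steepest one common at 30–45 Hz.

Compare this fit with the k = 0 version using BIC = N·ln(MSE) + p·ln(N), for N frequency bins and p parameters (three per peak, plus three or two respectively). Lower is better, whereas R² can look excellent for both.

If the knee moves and χ stays put, write up a knee shift and show both exponents. A constant χ is not firmly established, so choose an equivalence margin before refitting and test it in your patients.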